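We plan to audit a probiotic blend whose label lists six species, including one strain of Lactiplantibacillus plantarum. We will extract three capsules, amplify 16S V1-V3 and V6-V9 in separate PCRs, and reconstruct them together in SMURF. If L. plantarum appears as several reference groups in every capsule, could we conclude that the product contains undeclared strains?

You would be counting components in a model whose structure hasn't been tested on your sample. A fit can accommodate a wrong structure by supplying things that aren't there. In force microscopy of arteries, a model that presumes a surface coat returns a coat length even where none is detectable.

SMURF presumes that a reference contributes equally to all regions it amplifies. If your strain yields excess V6-V9 reads, references predicted to amplify only there can become your phantom coat. Sequencing errors and divergent gene copies can add groups too. The same biases recur in each capsule, so you could reproducibly accuse an honest manufacturer.

That result would therefore not establish extra strains. The joint run fits counts and does not simply retain candidates common to both regions, so many species come out less resolved than with their better region.

Analyse the whole blend from each region separately as well, keeping the settings. For each run, take all L. plantarum groups, spread their frequencies equally over their members, and normalise within the species. Compare ambiguity, exp(−Σ p ln p), using those proportions. If the joint value exceeds the better region's, look for unequal regional counts and added references that amplify in only one region. Use the narrowest list provisionally, and check it against full-length Sanger sequences from isolates.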